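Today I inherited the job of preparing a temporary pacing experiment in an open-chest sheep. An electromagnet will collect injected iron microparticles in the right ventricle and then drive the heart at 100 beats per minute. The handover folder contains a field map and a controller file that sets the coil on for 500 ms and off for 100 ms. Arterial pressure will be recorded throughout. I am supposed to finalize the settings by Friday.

What stands out is that the magnet is on for five-sixths of each cycle. That favors retention, but probably leaves the particles too little time to loosen and hit the wall afresh. After steady collection, I will use 50 ms square pulses with 550 ms fully off, confirming that the field vanishes. I will add no holding current, which can all but stop capture, and will put up with losing some iron. The minimum release time is unknown, especially in sheep, so I will check that pressure beats follow the pulses.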